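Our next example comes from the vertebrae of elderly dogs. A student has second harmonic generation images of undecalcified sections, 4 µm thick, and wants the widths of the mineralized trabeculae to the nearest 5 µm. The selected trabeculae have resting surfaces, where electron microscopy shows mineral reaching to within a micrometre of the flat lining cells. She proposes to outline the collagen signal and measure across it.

Go ahead and measure from the outline, just as she proposes. Calibrate the pixel size, estimate background in the marrow, and apply one boundary rule to every image. Inspect the outlines so that a dim lamella is not mistaken for a gap. Then take widths perpendicular to each trabecula at regular intervals and summarize them for each dog.

When would that outline mislead us? It can do so where lamellar bone is still forming. There, a layer of deep osteoid, roughly 8 µm across, can shine more strongly than mature bone even though it has few fibrils and little or no mineral. You could easily count it as bone, and you would need a registered mineral map of the same section to separate the two.

But look at which surfaces she has. They are resting, and mineral runs almost up to the cells, so there is no room for such a layer. The collagen edge and the mineral edge agree within the precision she needs, and additional mapping would not change her answer.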